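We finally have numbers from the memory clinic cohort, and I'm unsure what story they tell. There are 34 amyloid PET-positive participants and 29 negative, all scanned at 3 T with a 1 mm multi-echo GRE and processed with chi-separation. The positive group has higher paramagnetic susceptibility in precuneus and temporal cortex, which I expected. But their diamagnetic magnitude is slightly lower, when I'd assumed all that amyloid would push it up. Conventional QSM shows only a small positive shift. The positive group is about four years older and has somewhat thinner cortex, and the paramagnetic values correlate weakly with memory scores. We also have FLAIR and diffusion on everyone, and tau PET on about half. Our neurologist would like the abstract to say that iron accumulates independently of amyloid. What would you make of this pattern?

My best reading is modestly higher iron with some myelin loss. Amyloid probably contributes little diamagnetic signal at 1 mm, so that decrease is plausible. However, thinner cortex increases partial volume effects, and age could contribute to both changes.

I'd adjust for age, sex and regional thickness, then repeat using voxels that are mostly gray matter. Both changes push net susceptibility upward, so check that together they match your small QSM shift. Higher radial diffusivity and FLAIR lesion burden nearby would indirectly support myelin loss. Keep tau and memory exploratory.

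The data don't support "independently of amyloid," since amyloid defines your groups. If the result survives adjustment, offer your neurologist this: "Amyloid-positive participants showed higher paramagnetic susceptibility in precuneus and temporal cortex, consistent with increased iron."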